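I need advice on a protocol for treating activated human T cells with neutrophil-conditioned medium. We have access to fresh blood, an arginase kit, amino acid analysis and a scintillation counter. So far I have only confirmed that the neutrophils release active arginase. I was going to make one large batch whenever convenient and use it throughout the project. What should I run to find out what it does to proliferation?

Vary the conditioning time before you commit to a batch, because it can decide whether proliferation rises or falls. A small stimulatory factor is present within minutes, whereas arginase takes about 48 to 72 hours to gain the upper hand. Medium collected during the first day can boost division severalfold without any inhibitor. Your kit cannot settle the direction, as it measures enzyme capacity under optimized conditions.

1. Set up separate cultures for collection at about 30 minutes and 24, 48 and 72 hours. Use 150 µM arginine and dialyzed serum, and cover 0.25 to 5 million neutrophils/ml. Expect late, dense cultures to suppress, while the sparsest may not.

2. Make every culture in two versions, one containing 1 mM nor-NOHA from the beginning. Add controls with inhibitor alone and with no arginine.

3. Send samples for arginine analysis at collection and again when the T cell culture ends. A fall to a few tens of micromolar at collection fits strong suppression, though it isn't a firm threshold. The later value also reflects consumption by T cells.

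4. Stimulate T cells in each medium for 48 hours and add labeled thymidine for another 16. Calculate sample counts divided by counts from the same donor's activated cells in control medium. Verify any rise by dye dilution.

5. Plot that ratio against conditioning time at each density. The crossover is where the untreated curve drops below one. The nor-NOHA curve tells you how much stimulation is available, and the gap tells you what arginase takes away.

6. Confirm suppression using a second inhibitor or 500 to 1,000 µM arginine. Expect rescued cultures to exceed control, since the stimulant is still there.

Treat my timings as a guide, because they rest on a few experiments from one group. Isolation may itself prompt release of the factor, and it could be a nutrient absent from dialyzed serum, so try complete serum too. Direct coculture, deliberately activated neutrophils and tumor samples would each need their own testing.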